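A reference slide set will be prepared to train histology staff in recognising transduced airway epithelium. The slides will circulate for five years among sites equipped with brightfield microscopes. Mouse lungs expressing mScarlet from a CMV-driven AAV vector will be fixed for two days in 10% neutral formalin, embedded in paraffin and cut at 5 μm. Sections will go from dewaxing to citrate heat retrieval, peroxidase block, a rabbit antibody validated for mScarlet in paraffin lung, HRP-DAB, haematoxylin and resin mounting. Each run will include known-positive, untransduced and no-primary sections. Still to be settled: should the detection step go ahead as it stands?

The detection step has to leave a mark that is visible by brightfield, lies in the transduced cells and lasts five years. The first consideration is whether mScarlet reaches the section in a detectable form. It is a soluble protein, but two days in formalin is ample to crosslink it in place throughout a mouse lung. Dehydration, hot wax and retrieval may destroy much of its fluorescence, which costs nothing here because only the epitope is needed. Masking by fixation is addressed by citrate retrieval, and the antibody is already validated in paraffin lung.

Brown colour could also arise where there is no reporter. Lung retains red cells and granulocytes with peroxidase activity, and alveolar macrophages can contain pigment. The peroxidase block suppresses the enzymatic signal, while the no-primary section exposes any remainder along with the pigment. A rabbit primary avoids the need for an anti-mouse reagent that would bind tissue immunoglobulin, and the untransduced section would reveal antibody sticking to mucus or cilia.

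Real mScarlet may appear outside the airway lining, since CMV is not restricted to epithelium and macrophages can ingest material from transduced cells. That would complicate a claim about vector tropism. For teaching recognition it does little harm, because haematoxylin shows the architecture that separates a stained lining cell from a macrophage in an airspace.

Finally, the reaction product must survive mounting and circulation. An alcohol-soluble chromogen would be lost on the way into resin, but oxidised DAB is an insoluble polymer that withstands alcohols and xylene and ordinarily remains legible for far longer than five years. Haematoxylin may soften with prolonged light exposure, although ordinary boxed storage between sessions should preserve ample contrast.

The detection step should therefore go ahead as written. Confidence is high, since the chemistry suits both the microscopes and the service life, and the three controls already included cover the plausible ways a staining run could mislead.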